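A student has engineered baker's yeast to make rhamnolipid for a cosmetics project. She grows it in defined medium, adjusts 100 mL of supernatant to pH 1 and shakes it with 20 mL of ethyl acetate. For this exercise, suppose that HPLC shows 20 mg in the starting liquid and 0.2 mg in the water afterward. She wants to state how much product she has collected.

Figures like these come from assaying the water before and after extraction and multiplying each concentration by its volume. They describe only what left the water.

**1. Can she claim to have collected 19.8 mg?**

No. Her removal is 99%, but rhamnolipid can also end up in an interphase, a probably protein-rich layer between the liquids. A heavy one can cost half the product or more without changing the aqueous result.

**2. Which measurement would settle the matter?**

She must assay the ethyl acetate and multiply by its measured volume, because some solvent dissolves in the water. If that mass is O milligrams, recovery is O/20, and the estimated trapped fraction is (19.8 − O)/20. Extracting the water again could gain only 0.2 mg.

**3. How should she choose her next pH?**

She should aim to minimize the interphase, which can grow with either too much or too little acid. About pH 3 is a reasonable start, but it is not established for yeast. She should extract triplicates at pH 2, 3, 4 and 5 and keep the condition giving the greatest organic recovery and sharpest boundary.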